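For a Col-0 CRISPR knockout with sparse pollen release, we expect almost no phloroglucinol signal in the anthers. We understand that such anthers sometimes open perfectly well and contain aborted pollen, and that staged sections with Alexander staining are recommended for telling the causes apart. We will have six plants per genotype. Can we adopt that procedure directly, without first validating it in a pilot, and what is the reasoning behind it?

A hasty report would turn "unstained" into "unopened", and could blame the anther wall for pollen that had died. You can adopt the procedure directly, because it uses established methods to observe the two things that govern release.

1. Start with what is shed. As a simplification, assume that good pollen released is roughly N × V × D, where N is the number of grains formed, V is the fraction that survive, and D is the fraction of anthers that open. A small V and a small D can give the same poor yield.

2. Ask what phloroglucinol measures. It mainly detects coniferaldehyde residues, which appear nowhere in that product. Using it for D assumes that faint colour means too little lignin for opening. That holds in some secondary wall mutants. It fails in cand1-3, whose nearly unstained anthers have roughly normal autofluorescence, open normally and contain mostly aborted grains. Altered composition is the likely reason for that staining, but the diagnosis does not rely on it.

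3. Observe D in toluidine blue sections. The septum is normally open at stage 12 and the stomium at stage 13. Newly opened flowers can contain either stage, so count closed anthers only at 13.

4. Follow the contents through stages 11, 12 and 13. Normal numbers at 11 do not exclude a later loss.

5. Assess V by applying Alexander stain to intact anthers, so that unshed grains are included. Aborted grains are green and collapsed, while those retaining cytoplasm are purple.

6. Compare both terms with wild type, using at least three biological replicates. Low V with normal D is abortion, normal V with low D is failed dehiscence, and a fall in each means both.

What you cannot borrow from cand1-3 is its diagnosis. Run both checks on your six plants per genotype, without a pilot, and assign the cause from your own anthers.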